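A parasitologist would naturally assume that DNA from cleaned Eimeria oocysts, the parasite's egg-like stage, is Eimeria DNA. Straight after harvest, however, almost none of the sequence may match, probably because host and bacterial DNA persists. A bulk figure can be accurate while saying little about the component of interest.

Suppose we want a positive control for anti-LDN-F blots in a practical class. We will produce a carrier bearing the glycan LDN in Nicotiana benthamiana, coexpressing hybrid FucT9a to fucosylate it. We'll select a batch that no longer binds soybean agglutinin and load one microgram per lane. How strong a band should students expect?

The cases match in their bookkeeping:

| Part | Oocysts | Leaves |
|---|---|---|
| Total | DNA yield | Lost lectin binding |
| Target | Parasite DNA | LDN-F, with GalNAc masked |
| Also counted | Probably foreign DNA | Antennae without GalNAc |

Complete lectin loss can therefore promise more antigen than the lane contains.

Expect a faint band, for a reason particular to this enzyme: FucT9a produces limited LDN-F and a sizeable fraction of fucosylated terminal GlcNAc. Make the control with schistosome FucTD or FucTE, which also silence the lectin but put LDN-F on most glycans without detectable side product. Blot it beside carrier made without added fucosyltransferase. Before stating its composition, record mass spectra of PNGase A-released glycans before and after β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase digestion, and list separately any resistant product 203 Da below LDN-F.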